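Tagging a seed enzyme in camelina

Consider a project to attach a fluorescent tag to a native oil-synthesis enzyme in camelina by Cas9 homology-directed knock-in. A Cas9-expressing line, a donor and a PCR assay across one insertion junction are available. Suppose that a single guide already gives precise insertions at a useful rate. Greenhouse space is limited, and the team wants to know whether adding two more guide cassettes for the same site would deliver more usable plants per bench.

It is tempting to add the cassettes and count junction bands. In Arabidopsis, however, at the ROS1 locus, where one guide works well, three or four cassettes lower precise knock-ins severalfold while the junction-positive share stays high. Both identical and different guides do this. The screen conceals the loss because one correct junction says too little about the rest of the allele.

Keep one cassette for routine work, and evaluate the alternative as follows.

1. Build versions with one and three cassettes of the best guide, using the same donor.
2. Transform them side by side into the same Cas9 line, so that cassette number is the only intended difference.
3. Collect several hundred first-generation transformants per construct. Increase this if precise events are rarer than a few percent.
4. Use junction PCR to find candidates.
5. Amplify each candidate with primers outside both homology arms. Score it as precise only if it gives the correct full-length allele. This step matters most, since a plant can have one correctly repaired end and extra T-DNA at the other.
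6. Divide precise plants by all transformants screened for each construct, and choose on that rate.

Is one cassette sure to win in camelina? No. The decline is known from one Arabidopsis locus, using floral dip into an egg-cell Cas9 line, and it is not established that good single-guide yield predicts the response in another species. Results also differ between laboratories, which is why the local comparison belongs in the procedure. What can be relied on is the scoring: the full-length assay measures the allele the project needs, whereas junction counts can favour the poorer construct. Give the production benches to the single cassette, and reassign them if three cassettes yield clearly more precise plants.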